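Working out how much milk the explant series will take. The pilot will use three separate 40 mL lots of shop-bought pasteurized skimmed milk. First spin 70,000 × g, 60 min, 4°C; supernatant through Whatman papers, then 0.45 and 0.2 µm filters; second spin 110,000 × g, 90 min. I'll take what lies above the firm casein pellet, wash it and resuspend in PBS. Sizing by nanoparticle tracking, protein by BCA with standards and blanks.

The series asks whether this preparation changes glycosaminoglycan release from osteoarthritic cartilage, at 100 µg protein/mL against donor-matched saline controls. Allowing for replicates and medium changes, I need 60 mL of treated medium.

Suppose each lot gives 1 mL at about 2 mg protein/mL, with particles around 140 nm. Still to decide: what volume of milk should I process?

Demand is 60 mL at 100 µg/mL, or 6 mg of protein. Each 40 mL lot supplies about 2 mg, a yield of 50 µg per mL of milk, so the three pilot lots together would just cover the series.

One concern is that casein micelles and small fat globules overlap vesicles in size, and neither tracking nor BCA distinguishes them. Forty millilitres of milk holds roughly 1 g of casein, so carrying over only 0.1% would supply half the recovered protein. Skimming, the first spin and avoiding the firm pellet remove most of this material, but an appreciable share could remain. That would matter for attributing an effect to vesicles. However, the series tests this preparation, dosed by total protein, so its composition does not alter the volume needed.

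Another concern is loss on scaling up. The 70,000 × g spin will discard some vesicles, and filters can clog, but the pilot yield already includes those losses. Keeping the same tube fill and filter area per lot should preserve it. The stock is also concentrated enough: 3 mL in 60 mL is 5% PBS, readily matched in the saline controls.

The calculated minimum is therefore 120 mL of milk. Processing about 160 mL, as four 40 mL portions, should give 8 mg, leaving 2 mg for assays and handling losses. The material can be pooled and aliquoted so that every medium change receives the same preparation.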